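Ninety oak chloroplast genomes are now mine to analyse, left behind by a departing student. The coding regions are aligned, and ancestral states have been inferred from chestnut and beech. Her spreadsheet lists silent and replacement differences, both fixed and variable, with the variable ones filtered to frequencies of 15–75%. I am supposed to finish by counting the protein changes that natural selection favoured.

That filter needs checking. With effectively no recombination, sweeps haul slightly damaging mutations to fixation, and cutting variants above 75% hides the evidence, so passengers look adaptive.

I'll compute R = replacement/(silent + 1) for polymorphisms, then adaptive changes = fixed replacements − fixed silent changes × R. If R below 15% clearly exceeds R at 15–75%, and her window gives a positive estimate, hitchhiking is likely and I'll restore the unfixed variants above 75%.

Should competing beneficial lineages dominate instead, her filter stays. Under background selection, either window can undercount. I'll show both answers.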